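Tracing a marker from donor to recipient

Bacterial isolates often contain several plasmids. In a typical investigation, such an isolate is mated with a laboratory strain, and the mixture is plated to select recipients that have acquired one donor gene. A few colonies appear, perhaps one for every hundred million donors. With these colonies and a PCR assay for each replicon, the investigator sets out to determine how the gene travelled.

The most important decision is how many recipient strains to use. At about 10^-7 per donor or below, the colonies may contain rearranged plasmids, and different recipients can yield different ones. Sharing a species or a recA mutation does not guarantee agreement. Exhaustive typing in one strain can therefore make one route appear to be the only route. Findings vary between laboratories, and the comparison should be made afresh for each donor.

Cross about four independent donor cultures with each of three counterselectable lineages. Score 20–30 colonies per lineage for the gene and every replicon, then compare plasmid structures with the donor's. Detecting a product of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for 10%, but this assurance applies only within the strain sampled.

Then separate formation from transmission. Introduce each product into a common plasmid-free host by transformation, and measure transfer to a reference recipient and the original one. A rise of several orders of magnitude suggests that rearrangement was the limiting event. Failure to transfer suggests that another plasmid supplied the machinery.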